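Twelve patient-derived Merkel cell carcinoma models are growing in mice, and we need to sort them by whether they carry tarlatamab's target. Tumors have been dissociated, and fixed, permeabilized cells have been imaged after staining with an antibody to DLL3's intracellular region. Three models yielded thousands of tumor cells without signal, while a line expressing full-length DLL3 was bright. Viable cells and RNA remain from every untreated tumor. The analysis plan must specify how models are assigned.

No model will be assigned to the target-low group from the existing images. The three unstained models will carry the label "cytoplasmic epitope not detected" until their surfaces and transcripts have been examined.

The reason is that tarlatamab engages the outer portion of DLL3. A splice change in the inner tail can apparently abolish staining while leaving a tumor sensitive to the drug. This idea rests on very little evidence, from lung cancer, so it must be tested in these models. A line making full-length DLL3 will stain regardless of how the tumors splice theirs, and thousands of cells sharing one variant would all be missed alike.

1. We will select an extracellular antibody, preferably one sharing tarlatamab's epitope. We will confirm on positive control cells that its signal survives our dissociation and fixation, and set background using DLL3-negative cells.

2. We will stain unpermeabilized cells from each model. After excluding mouse cells, we will divide surface-positive tumor cells by all tumor cells, without requiring epithelial staining. This fraction will carry the most weight in assignment. Its cutoff will be validated for this material, because a threshold from circulating cells may not transfer.

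3. We will measure DLL3 transcript and also amplify and sequence its tail-encoding region, with a positively staining model for comparison. Abundance alone cannot separate normal and altered isoforms.

4. Models with convincing surface staining will be considered target-bearing, and altered tail splicing will support a false negative in the first assay. Models negative for both domains with little transcript will be considered target-low. The rest will stay unassigned.

These are research rules, and target-low will mean low within the assay's detection limit. Without the checks, a model that binds the drug could become our negative control, and its response could be mistaken for off-target killing.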